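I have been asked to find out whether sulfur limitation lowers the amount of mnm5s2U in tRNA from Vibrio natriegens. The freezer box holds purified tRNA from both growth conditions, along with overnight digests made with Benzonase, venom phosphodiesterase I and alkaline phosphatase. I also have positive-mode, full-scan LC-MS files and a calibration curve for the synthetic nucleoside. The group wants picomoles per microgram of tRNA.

My first instinct is to integrate m/z 304.096, but that could undercount. These enzymes can also leave mnm5s2U in a dinucleotide with uridine (610.121) and release it as an unidentified product 154 Da heavier than the nucleoside (about 458.1). The latter worries me most, since long digestion apparently generates it while clearing the dinucleotide. A nucleoside spike won't warn me, because it never undergoes cleavage from RNA.

I'll extract all three ions across the entire run, starting at 458.1 ± 0.2 for the unknown and tightening around the observed mass. Candidates need the right isotope pattern, modified-base fragments and no counterpart in an enzyme-only blank. Then I'll divide each area by its own response factor and add the amounts. If I assume equal responses, I must call the total semiquantitative.

The evidence for this product is qualitative and from one laboratory, so I'll vary enzyme dose and time on spare tRNA and see whether my total holds. If the extra forms are negligible, our curve will do. If they are substantial and uncalibrated, I'll report lower bounds.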